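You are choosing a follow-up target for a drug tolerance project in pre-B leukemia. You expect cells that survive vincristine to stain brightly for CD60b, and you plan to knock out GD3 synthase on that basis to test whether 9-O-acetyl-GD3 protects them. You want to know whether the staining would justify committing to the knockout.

Bright staining alone could point you at the wrong molecule. CD60b antibodies detect many proteins on pre-B leukemia blots, including a nucleolin-containing band around 100 kDa, probably through similar O-acetylated sugars. Proteins may contribute to the survivors' brightness too.

Extract lipids from surviving cells, avoiding alkali to preserve O-acetyl groups, and try mass spectrometry or thin-layer immuno-overlay. Detection establishes that the ganglioside is present, though its share of the staining stays unknown. Call the survivors CD60b antibody-reactive, and hold the knockout until you have confirmed the lipid.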